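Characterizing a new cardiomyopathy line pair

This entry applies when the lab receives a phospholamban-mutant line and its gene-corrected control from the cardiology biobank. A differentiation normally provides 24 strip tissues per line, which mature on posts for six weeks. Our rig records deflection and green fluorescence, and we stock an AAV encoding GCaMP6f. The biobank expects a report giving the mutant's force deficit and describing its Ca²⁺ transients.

Take the force deficit from sensor-free strips, and handle GCaMP6f as a separate intervention in both lines.

1. Assign eight strips per line to no virus, eight to empty AAV and eight to dose-matched sensor AAV. Prolonged Ca²⁺ buffering can help mutants and hinder controls, so labeling everything can conceal much of the disease.
2. Repeat across differentiations at fixed age, pacing and external Ca²⁺, because each affects force.
3. Compute R, mean mutant force over mean control force, per arm. Send the biobank 1 − R for no virus, since those strips are untreated.
4. Compare empty AAV with no virus to expose delivery effects.
5. Compute R(sensor) / R(empty), with an interval from the batch-adjusted genotype-by-vector interaction on log force. Values above one signal masking, and absolute forces identify which line changed.
6. Confirm transients in sensor-free cells with brief Fura-2 loading, because imaged strips may be partly rescued.
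7. Retire the extra arms only when the interval rules out meaningful distortion. Support for this effect rests on one genetic background, so each pair needs checking.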